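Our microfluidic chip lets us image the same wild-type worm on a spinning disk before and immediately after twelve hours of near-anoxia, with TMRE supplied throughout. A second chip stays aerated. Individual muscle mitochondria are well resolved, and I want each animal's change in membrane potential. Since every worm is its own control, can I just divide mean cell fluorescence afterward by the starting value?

Pairing cancels stable differences between worms, but it cannot cancel something that appears during treatment. Prolonged hypoxia creates mitochondrial protein aggregates, in wild type too, and TMRE lights them up as puncta on any microscope that resolves them. They add mainly to your numerator, so a ratio near one could conceal depolarization.

Take them out before dividing. On unsaturated, focused planes, subtract the background of unstained worms and segment the mitochondria loosely enough to keep faint ones. Calibrate a detector for compact, locally bright spots against blinded annotations, and hold it constant across time points and chips. Pad each spot by about one resolution width and drop those pixels. Then calculate each worm's remaining median afterward divided by its remaining median before, and normalize to the aerated chip. List puncta per field and excluded area separately.

This correction still needs validating on your setup. Compare ratios with and without it, check that FCCP abolishes the signal you kept, and use an aggregate reporter to see whether you are also discarding polarized fragments.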